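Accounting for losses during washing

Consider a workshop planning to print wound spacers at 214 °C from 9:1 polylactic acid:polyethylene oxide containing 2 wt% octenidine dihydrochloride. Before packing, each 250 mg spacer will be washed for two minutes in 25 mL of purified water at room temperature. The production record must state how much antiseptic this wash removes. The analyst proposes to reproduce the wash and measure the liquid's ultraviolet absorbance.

The proposal is sound. Water misleads when the aim is to find the total releasable drug in such prints, because they yield almost none to water and nearly all to three days in 2 wt% Tween 20, a surfactant. Here, however, the quantity wanted is the loss to a water wash. Whatever keeps the drug in the spacer during the test will also keep it there in production, and adding surfactant would measure a different process.

Weigh several spacers and wash each in 25 mL of purified water for two minutes, matching the production temperature and agitation. Remove them promptly. Read the washings at 280 nm against octenidine standards in water, using washings from drug-free spacers as blanks.

Multiply concentration by 25 mL to obtain the mass removed. Divide by the drug load, which is 5 mg for a 250 mg spacer, to obtain the fraction lost. Express any reading too small to quantify as less than the quantification limit, and enter the water result in the production record.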